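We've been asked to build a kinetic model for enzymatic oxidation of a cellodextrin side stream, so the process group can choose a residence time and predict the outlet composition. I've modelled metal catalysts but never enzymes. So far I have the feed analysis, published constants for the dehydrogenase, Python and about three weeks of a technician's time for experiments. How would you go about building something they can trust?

I'd build a small mechanistic model, fit it to progress curves in the real feed, and test it on a run it has never seen. Michaelis-Menten kinetics will feel like Langmuir-Hinshelwood, with the cellodextrins competing for one site through a shared denominator. Use published constants only as starting guesses, since they depend on enzyme source, pH, temperature and electron acceptor. Longer chains may also be consumed first in a mixture, even when the pure sugars have similar kcat/Km values and time courses. That may not hold for your enzyme, but it would shift the outlet composition, so fit the relative rates in the feed.

First agree on the reactor type, operating window and required accuracy, and establish what reoxidises the enzyme. Write a balance for each major chain length, with a ping-pong rate law for sugar and acceptor, plus first-order deactivation. If laccase and a mediator provide regeneration, include oxygen transfer and measure kLa, because air-saturated water holds only about 0.25 mM oxygen and supply often sets the rate.

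In week one, establish an activity assay, HPLC analysis of each sugar and its acid, and a verified quench. Measure initial rates against cellobiose and acceptor at about 0.2 to 10 times Km, and start stability incubations in feed. Comparing feed with a matched clean mixture will expose inhibitors. In week two, collect about a dozen progress curves of eight points each, mostly at partial conversion, with the process acceptor system at controlled pH, covering three enzyme loadings, two feed strengths and two temperatures. Add one with product present initially, and repeat one on another day. Reserve week three for validation on a different feed lot in the intended reactor mode, recording predictions beforehand.

Plot conversion against enzyme loading multiplied by time early on. The curves should overlap. If high loadings lag, suspect oxygen or acceptor supply, and if low loadings lag, suspect deactivation. For pairs of chain lengths, also plot ln(1 − fA)/ln(1 − fB), where f is fractional conversion in batch. Simple competition keeps this constant. If it drifts, examine the added-product run and check that sugar plus acid is conserved for each length, since contaminating hydrolases can mimic a preference.

Fit all runs together with SciPy's solve_ivp and least_squares, using log parameters, and bootstrap whole runs for uncertainty. Lump longer oligomers if their conversions track together in the feed. Hand over outlet composition against residence time and enzyme dose, with prediction intervals and the tested range. Predicting conversion of each major chain length within five percentage points is a reasonable target. If validation fails, interpolate the measured curves and confirm the chosen condition directly.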